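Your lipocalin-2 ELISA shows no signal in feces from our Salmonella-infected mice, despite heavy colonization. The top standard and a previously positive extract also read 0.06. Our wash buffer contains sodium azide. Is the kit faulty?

The azide is a much more likely cause than a faulty kit. It inhibits horseradish peroxidase (HRP), the enzyme that generates the color, and residue from washing can flatten a whole plate. Because the top standard and your positive extract also failed, this run says nothing about lipocalin-2 in your mice.

Make fresh wash buffer from the supplied concentrate, or use azide-free PBS with 0.05% Tween 20. Rinse the bottles and flush the washer lines thoroughly. Check your diluents, BSA and PBS stock for azide too, and prepare a fresh dilution of conjugate.

Before using more samples, add a few microliters of that working conjugate to 100 µL of TMB. It should turn blue within a few minutes.

- If it turns blue, run a strip or two with standards, a blank and your positive extract using the new buffer. A parallel strip washed with the old buffer will confirm whether azide was responsible.
- If it stays colorless, the conjugate or substrate is inactive. Repeat with TMB known to work to find out which needs replacing.
- If it turns blue but the azide-free strip stays blank, check for an omitted or overdiluted detection antibody. If you coat your own plates, also check that the capture antibody went onto a high-binding plate in protein-free buffer.
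- If the wells turn yellow after stopping but still read low, check that the reader is set to 450 nm.

Once the curve is back, rerun your extracts in fresh wells. They should be fine if stored frozen with few thaws. Inflamed feces can be far above the assay range, so try 1:100, 1:1,000 and 1:10,000, starting nearer 1:10 for uninfected controls.

If freshly prepared standards remain flat with azide-free reagents, send us the lot number, storage history, raw readings and TMB test result so that we can investigate and discuss a replacement.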